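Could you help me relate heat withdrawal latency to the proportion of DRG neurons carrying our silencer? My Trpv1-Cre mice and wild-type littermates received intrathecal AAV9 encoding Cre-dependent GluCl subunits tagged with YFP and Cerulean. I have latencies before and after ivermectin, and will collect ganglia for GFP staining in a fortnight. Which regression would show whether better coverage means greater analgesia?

Neurons can contain readily detectable GluCl mRNA while making too little tagged protein to score, even with antibodies. Missing them could weaken your correlation, so obtain coverage by amplified in situ hybridisation for the tags. For each mouse, calculate the fraction of roughly 300 or more neurons exceeding the negative-control probe's mean intensity plus two standard deviations. Score the injected wild types likewise for leak. Then regress latency change on that fraction, with one point per Cre-positive mouse. How much staining misses is unknown, but comparing adjacent sections would tell you.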